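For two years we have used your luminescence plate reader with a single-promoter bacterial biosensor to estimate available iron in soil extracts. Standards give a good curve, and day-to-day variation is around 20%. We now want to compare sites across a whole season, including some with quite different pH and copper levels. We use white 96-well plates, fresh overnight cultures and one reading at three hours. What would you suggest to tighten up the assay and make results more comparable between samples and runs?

The most useful addition is a matched constitutive luminescent control strain, run on every extract in parallel wells. Copper and pH can change light output independently of iron, and dividing the sensor signal by this control corrects much of that. Flag samples that suppress the control by more than about 30%.

Buffer samples and standards alike, for example with 50 mM MOPS at pH 7, and record the original pH, since buffering itself changes iron availability. Run two or three dilutions and a known iron spike for each soil type. Poor agreement or recovery indicates matrix effects, which call for further dilution or standard addition. Test your standards across the expected copper range too.

To reduce daily variation, replace overnights with single-use frozen aliquots from one batch, regrown to a fixed OD in low-iron medium. Read every 10 to 15 minutes at constant temperature and use a fixed window around three hours. Keep integration time and gain constant, and separate very bright wells from dim ones. Clear-bottomed white plates will let you measure OD as well.

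Put triplicate standards, an extraction blank and an aliquot of pooled reference extract on every plate, and spread sites across plates. Keep extraction and storage identical all season, and check a subset for dissolved iron and copper by ICP.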